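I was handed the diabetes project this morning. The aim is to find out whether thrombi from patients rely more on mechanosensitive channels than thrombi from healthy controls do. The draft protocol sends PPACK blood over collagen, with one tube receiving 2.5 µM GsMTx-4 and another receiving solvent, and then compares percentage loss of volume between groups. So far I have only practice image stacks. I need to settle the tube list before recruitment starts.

These volumes arise as platelets stick to collagen, experience shear and release ATP, which opens P2X1 on their neighbours and encourages further growth. Ectonucleotidases keep that channel responsive in blood. My difficulty is that our GsMTx-4 dose also removes something like 40% of its calcium response. With two tubes, I could overrate mechanosensing, or even mistake a group difference in P2X1 for a mechanical one.

I therefore need P2X1 shut off before judging the peptide. I will keep both planned tubes and add 1 µM NF449 (N) and NF449 with GsMTx-4 (NG), all with identical solvent. My main outcome for each person will be 100 × (1 − NG/N). I will also express N − NG as a percentage of that person's solvent-only volume, since the denominator changes the answer.

I cannot be sure the block is complete in patients. I will check that NF449 wipes out their α,β-methylene ATP calcium response, using washed platelets with apyrase and external calcium. In the write-up, I will call the outcome P2X1-independent, GsMTx-4-sensitive growth.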